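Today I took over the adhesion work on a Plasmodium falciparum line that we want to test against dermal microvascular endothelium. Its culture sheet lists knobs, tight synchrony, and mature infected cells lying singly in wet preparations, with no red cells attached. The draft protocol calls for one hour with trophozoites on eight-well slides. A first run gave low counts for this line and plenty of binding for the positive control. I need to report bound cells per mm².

Is there a reason to distrust a low count after one hour? There would be if this line rosetted. Attached red cells probably screen the infected cell from the monolayer, and purified cells from such lines clump together. In that case I would add unpurified rings and let them mature on the endothelium overnight, although labs have had mixed success with that and I would have to check it against a trophozoite start.

But our mature infected cells lie singly. They were examined at the stage when rosettes would show, so their surfaces are free to make contact. The short assay is the right one.

I'll keep the draft as written, incubating trophozoites for an hour and giving the test line and the binding and nonbinding controls the same wash. After fixing and staining, I'll count ten or more fields picked in advance and divide the total bound cells by the total area. If independent repeats stay low while the controls behave, I'll report that this line binds this endothelium poorly under static conditions.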